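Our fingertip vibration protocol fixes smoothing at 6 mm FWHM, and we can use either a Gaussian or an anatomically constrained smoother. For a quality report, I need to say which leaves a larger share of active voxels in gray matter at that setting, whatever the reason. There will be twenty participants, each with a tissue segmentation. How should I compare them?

The usual approach is to compare at equal FWHM, and its flaw is that the constrained smoother averages fewer voxels. That matters when you credit an advantage to anatomy, which calls for matching noise reduction first. You only want the outcome at a fixed setting, regardless of cause, so the usual comparison answers your question.

Run both at 6 mm with the same threshold. For each participant, divide active gray-matter voxels by all active voxels, and compare the paired fractions. Expect constrained smoothing to give the larger share, and report whichever does.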